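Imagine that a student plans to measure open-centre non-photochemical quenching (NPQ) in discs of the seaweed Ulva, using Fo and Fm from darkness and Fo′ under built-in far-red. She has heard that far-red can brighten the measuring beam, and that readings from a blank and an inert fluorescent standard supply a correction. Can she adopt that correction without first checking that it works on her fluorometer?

No, as its derivation shows. Fluorescence is proportional to beam intensity, so if far-red multiplies intensity by r and adds background b,

reading = r × true Fo′ + b.

Inflation lowers NPQopen = (Fo/Fo′ − 1) × Fm/Fo. Inverting gives true Fo′ = (reading − b)/r, provided her instrument behaves this simply.

Toggling far-red gives b from the blank and r from the standard's background-subtracted on/off ratio. Equality with closed-centre NPQ is no test, since corrected wild-type Arabidopsis falls about a third short. If either target responds, she should adopt the formula only once it levels a second standard of different brightness.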